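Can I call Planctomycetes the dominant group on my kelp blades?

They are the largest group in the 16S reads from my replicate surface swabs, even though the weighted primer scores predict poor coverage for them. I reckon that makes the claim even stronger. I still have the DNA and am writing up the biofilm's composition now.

Reads accumulate according to starting abundance and amplification relative to competitors. Your Planctomycetes could outamplify their neighbours despite poor database coverage, so their lead might be inflated.

Using that same DNA, measure Planctomycetes, their main rivals and total bacteria by qPCR. Divide each read proportion by its qPCR proportion, and look for departures above and below one that exceed replicate scatter. Rescore the primers by simple mismatch counting too, which may fit sequencing better, though support is slim. Since qPCR also has biases, let shotgun sequencing settle any disputed ranking.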